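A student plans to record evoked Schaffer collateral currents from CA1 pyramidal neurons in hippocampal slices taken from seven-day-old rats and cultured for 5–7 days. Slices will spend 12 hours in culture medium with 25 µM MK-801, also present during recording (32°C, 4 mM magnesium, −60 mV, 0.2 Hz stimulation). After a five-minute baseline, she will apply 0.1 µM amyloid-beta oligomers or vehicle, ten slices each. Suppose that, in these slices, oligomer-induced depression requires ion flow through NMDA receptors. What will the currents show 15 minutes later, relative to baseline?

A misleading result here would be depression that persists in MK-801 and is read as independent of ion flow. Vehicle slices could not expose this, because the hidden fault would be incomplete block: MK-801 enters only open channels, and the incubation includes no stimulation.

For that to matter, enough receptors to drive depression would have to escape block for 12 hours. Cultured hippocampal slices, however, have spontaneous network activity and miniature glutamate release, which open the channels repeatedly. At 25 µM, MK-801 is far above its affinity and remains trapped once bound. It also stays in the bath, so baseline stimulation and any later opening add to the block, while 4 mM magnesium at −60 mV further limits current. Substantial residual flow is unlikely.

Immature synapses can also run down during 0.2 Hz stimulation, but this would appear in the vehicle group and would not mimic an oligomer effect.

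Given that depression requires ion flow, the evoked currents, carried mainly by AMPA receptors, should remain near 100% of baseline at 15 minutes. Oligomer and vehicle slices should be indistinguishable, with any modest drift shared by both.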